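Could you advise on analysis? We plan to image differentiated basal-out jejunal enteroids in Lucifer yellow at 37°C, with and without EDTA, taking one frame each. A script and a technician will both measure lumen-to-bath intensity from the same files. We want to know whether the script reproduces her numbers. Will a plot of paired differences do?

Single frames of an enclosed space give me pause, because its contents reflect escape as well as entry. Enteroids like yours can concentrate this dye, probably through BCRP, so bright lumens may be intact. Findings vary among labs, and anyone judging barriers should check for accumulation, then test retention and release with EDTA.

That error, however, requires translating brightness into permeability. You are comparing two measurements of identical pixels, and how the dye arrived cannot change whether they agree.

Go ahead with single frames. Plot each difference against the pair's mean, report the bias and limits of agreement, and accept the script if these meet a tolerance chosen beforehand.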